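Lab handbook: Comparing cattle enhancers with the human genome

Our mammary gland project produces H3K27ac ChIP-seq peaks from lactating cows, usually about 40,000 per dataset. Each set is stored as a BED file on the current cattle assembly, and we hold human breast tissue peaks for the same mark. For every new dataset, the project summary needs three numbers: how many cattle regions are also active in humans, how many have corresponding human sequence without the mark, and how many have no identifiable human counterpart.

Every whole-genome alignment misses some orthologous sequence, and pipelines that anchor and filter matches differently miss different parts. The third number therefore requires two sources.

1. Download the cattle-to-human chains and an independently built multispecies alignment, such as Ensembl's mammalian EPO. Independence matters most, because an alignment assembled from the same chains inherits their omissions.
2. Convert coordinates so that peaks and alignments use matching assemblies. Otherwise you will query the wrong bases.
3. Run liftOver with `-minMatch=0.1`. This admits partial matches, although no threshold can recover a region missing from the chains.
4. Query all peaks against EPO. Accept those with at least one base aligned to a human base, since a block can include human yet show only gaps across your peak.
5. Call a peak non-alignable only when both sources fail. The fraction is 1 − (A + B − C)/N, where A and B are each source's successes, C is their shared successes, and N is all peaks. Do this even when A and B are nearly equal, because equal totals can hide different lists.
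6. Score alignable peaks as conserved if they overlap a human peak. Keep the unmarked ones in their own class, since their sequence is present.
7. Tabulate peaks placed by both sources, each alone, and neither. Confirm that shared placements agree, and inspect flanking gene order for some rescued peaks, because a union also collects false alignments.
8. Repeat downstream comparisons with more aligned bases required, to see whether marginal matches drive them.
9. Report the remainder as "not alignable by either method." Without a second source, write "not mapped by liftOver" and flag it as a probable overestimate of non-alignable sequence.

At distances like human to mouse, the second source may rescue about half of the failures. Evidence for that size is thin, so measure it for cattle instead of halving your count.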